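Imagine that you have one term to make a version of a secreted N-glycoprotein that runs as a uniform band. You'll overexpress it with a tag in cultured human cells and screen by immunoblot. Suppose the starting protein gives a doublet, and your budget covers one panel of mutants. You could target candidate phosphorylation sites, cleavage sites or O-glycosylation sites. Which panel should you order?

Run a combined PNGase F and phosphatase digest beside the single digests before you order anything. When an N-glycoprotein is overexpressed in human cells, its doublet can come through each enzyme intact and yet fall into one band with both. Leave out that lane, and you could spend the term mutating cleavage sites that have nothing to do with the split. And a phosphatase that works beautifully on a control substrate has still not been shown to work on your protein.

The behavior is established for one tagged protein, so don't assume yours will merge. Finding out costs you one more tube and lane.

Here is what you do. Collect lysate and conditioned medium, with 48 hours a reasonable first choice, and spin the medium clear. Make four aliquots of each. The first gets no enzyme, the second phosphatase, the third PNGase F, and the fourth both. Use the suppliers' protocols, keep denaturation and buffers the same throughout, include protease inhibitors, and take the glycans off first. Then blot them next to one another on a gel that can resolve the protein at its new, smaller size.

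Now look at lanes three and four, one doublet at a time. A pair that has already merged in lane three points to N-glycans, which none of your panels addresses. A pair that no digest merges sends you toward cleavage or O-glycans. But two bands in lane three and one in lane four suggest phosphorylation.

Because you are reading mobility, an indirect measure, in a new protein, follow that collapse with another double digest containing a phosphatase inhibitor such as orthovanadate. You expect the doublet to stay if phosphate removal is what merges it. When the combination gives one band and the inhibitor keeps two, order the phosphorylation-site panel.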